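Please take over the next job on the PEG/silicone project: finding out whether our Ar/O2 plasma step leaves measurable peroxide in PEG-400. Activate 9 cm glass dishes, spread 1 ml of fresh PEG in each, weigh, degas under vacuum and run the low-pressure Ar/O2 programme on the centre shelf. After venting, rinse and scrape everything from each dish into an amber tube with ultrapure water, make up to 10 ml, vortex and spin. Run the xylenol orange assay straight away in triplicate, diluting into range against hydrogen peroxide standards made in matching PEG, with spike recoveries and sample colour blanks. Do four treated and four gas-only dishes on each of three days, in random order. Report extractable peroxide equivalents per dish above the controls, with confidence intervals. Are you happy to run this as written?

I traced the sample from dish to assay, looking for places where peroxide could be lost or created without the controls showing it.

The vacuum comes first, since spikes added afterwards cannot reveal losses in the chamber. PEG-400 has very low vapour pressure, so the film should stay put, and degassing limits spattering from dissolved air and water. Some hydrogen peroxide could be pumped away, but you are asking what the process leaves behind, so that loss is part of the result. Activating the glass helps wetting, and any oxidant it contributes is shared by the gas-only dishes, as is peroxide already in the PEG.

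Recovery is next. One millilitre over a 9 cm dish gives a layer roughly 0.16 mm deep, and the plasma acts mainly at its surface. Sampling part of that layer could mislead, but you collect all of it, and PEG-400 mixes freely with water. A crosslinked skin might carry some peroxide into the pellet, which is consistent with reporting only the extractable amount.

In the assay, roughly ten percent PEG could alter the colour yield, but matched standards account for that. Plasma-generated acids or aldehydes that disturb the iron chemistry should show in the spike recoveries, while the colour blanks cover yellowing. PEG hydroperoxides need not respond exactly as hydrogen peroxide does, so equivalents are the right unit. Radicals could continue forming peroxide after venting, but that also happens in the real process, and prompt measurement from amber tubes limits further drift. The gas-only dishes will not experience plasma heating, which would matter for assigning a mechanism, but here heating is part of the step under test.

Yes, I am happy to run this as written. I am fairly confident that the remaining risks are small for the quantity you want reported, and I will give you extractable peroxide equivalents per dish above the gas-only controls, with confidence intervals.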